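A strong change in one part of a sample shrinks when it is measured together with parts that haven't changed.

In cultured neurons, removing an inhibitory enzyme can activate Src family kinases near the cell surface, yet blots of whole cells barely move. Unaffected kinase elsewhere probably swamps the signal. Capturing surface proteins with their attached kinases brings the response into view.

Likewise, trypanosomes fed acetate carrying heavy carbon build it into fatty acids, yet their total fatty acids look unlabelled. The new molecules are probably lost in a large stock, partly taken from serum. In both cases, the measurement includes much material that took no part in the response.

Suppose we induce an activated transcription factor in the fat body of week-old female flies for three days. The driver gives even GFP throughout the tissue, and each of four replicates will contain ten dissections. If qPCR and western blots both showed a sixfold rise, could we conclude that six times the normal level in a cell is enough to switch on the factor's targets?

Here, cells that accumulate the factor correspond to the surface kinase and the new fatty acids, and any that don't are the inert stock. Both assays average over them, so agreement is no protection. If a quarter responded, targets might be switching on at 21-fold, and we would badly underestimate the dose involved.

Even GFP doesn't exclude this, since the same driver can yield visible accumulation of another protein in only a minority of cells. How often that happens is unknown. Because the parts here are whole cells, separate them by imaging.

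1. Immunostain the factor in induced and uninduced tissue, matching the blots' age, dose and timing.
2. Find all cells with an independent nuclear stain, and measure unsaturated, background-subtracted intensities.
3. If the whole distribution shifts, accept the bulk protein ratio, B. Otherwise, set a threshold from controls and score the responding fraction, f, per fly.
4. Report f and the responders' ratio, 1 + (B − 1)/f, which assumes similar cell sizes and baselines, and unchanged nonresponders.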